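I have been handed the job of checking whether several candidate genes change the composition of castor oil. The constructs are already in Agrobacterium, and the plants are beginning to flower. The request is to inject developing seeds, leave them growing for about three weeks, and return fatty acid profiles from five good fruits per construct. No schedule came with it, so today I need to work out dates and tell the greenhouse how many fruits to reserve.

My first thought is to get the genes in before any oil is made. But I can only profile seeds that reach harvest, and injecting at 20–30 days after pollination would cost me essentially all of them. Going as late as day 50 would spare more, though synthesis would be winding down. I will aim for day 40, when it runs fastest, and accept that some old oil will dilute my signal.

How many should I reserve? I must still expect 50–60% to abort, however carefully I work. My count is the fruits I need divided by survival times expression, with those two multiplied first. I do not know the expressing fraction yet, so I will pencil in half. That makes 5 / (0.4 × 0.5) = 25 for each gene, with another 25 for empty vector.

Tagging starts now, at pollination. As the date approaches, I will slice open extras and look for distinct endosperm that is building oil and has not started to dry. Day 40 has only modest support, and our variety or greenhouse temperature could move it. If the dissections leave me unsure, I will try 35, 40 and 45 days and keep the earliest with enough expressing survivors. I must wait all 20 days to judge, because an early look would flatter the young seeds.

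On injection day I need cultures at optical density 0.2, pelleted and brought back to the same volume in MS with 30 g/L sucrose and 100 µM acetosyringone. Leaving each fruit attached, I will run a 0.33 mm needle through its wall into the endosperm, prick a second hole in the seed to ease pressure, and put in about 300 µL. I should not mistake these settings for proven optima.

Afterward I will tally abortions every few days, harvest on the twentieth, confirm expression, and compare profiles with my same-age controls. If one construct loses more fruits than the others, I will flag that its survivors may be unrepresentative.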